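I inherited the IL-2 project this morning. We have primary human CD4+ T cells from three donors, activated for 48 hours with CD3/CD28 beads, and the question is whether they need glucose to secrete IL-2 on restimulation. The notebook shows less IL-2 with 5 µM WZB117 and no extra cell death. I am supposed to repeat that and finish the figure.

Survival doesn't tell me that 5 µM is selective. In these cells, WZB117 cuts oxygen consumption from 1 µM, while glycolysis stops only around 100 µM. Labs disagree, so I'll check our donors. I'll titrate 1 to 100 µM against vehicle, reading oxygen consumption in glucose-free, glutamine-containing medium, then adding glucose to read acidification. Respiration lost before that addition can't reflect blocked import. I need strong glycolytic inhibition with normal respiration and viability. Probably no dose offers that, in which case I'll test IL-2 by removing and restoring glucose.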